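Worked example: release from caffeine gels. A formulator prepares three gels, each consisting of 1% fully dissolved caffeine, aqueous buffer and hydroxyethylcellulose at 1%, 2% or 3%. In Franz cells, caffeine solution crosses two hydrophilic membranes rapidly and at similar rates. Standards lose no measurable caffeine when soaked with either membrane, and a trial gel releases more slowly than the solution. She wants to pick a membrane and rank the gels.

Either membrane is a reasonable choice. Checks made with dissolved drug fall short when a formulation contains lipid vesicles, which may associate with the membrane and hold drug there. Because that effect varies with composition, vesicle products need their rates, lags and retention compared on several membranes.

These gels contain only dissolved caffeine, buffer and a water-soluble thickener. There is no lipid carrier, and the species reaching the membrane is the same free caffeine that has already passed the transfer and recovery checks. The customary qualification therefore applies.

The formulator should presoak one membrane type in receptor buffer and run about six cells per gel under sink conditions. At each sampling time, she calculates Q = (CV + vS)/A from the current concentration C, receptor volume V, sample volume v, summed earlier concentrations S and area A. The linear slope of Q against the square root of time is the release rate. She then ranks the gels by their mean slopes, with confidence intervals.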